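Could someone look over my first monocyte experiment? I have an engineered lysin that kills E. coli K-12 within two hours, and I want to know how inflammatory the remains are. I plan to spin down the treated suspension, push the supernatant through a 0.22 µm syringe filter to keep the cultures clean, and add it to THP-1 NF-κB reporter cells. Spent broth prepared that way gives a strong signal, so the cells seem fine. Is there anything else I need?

Leave your main sample unfiltered, and establish its sterility by plating. A 0.22 µm membrane can take a clearly active lysin supernatant down to baseline. The suspected reason is that cationic lysins clump LPS, peptidoglycan and DNA into particles too large to pass, even through low-binding filters. Your spent broth contains no lysin, so its signal cannot reassure you about this.

Here is how I would run it.

1. Wash the bacteria into endotoxin-free buffer, and pilot doses and times until nothing grows.
2. Save some whole lysate, since spinning may remove clumps too. Spin the rest and note the settings. Five minutes at 6,000 × g is a sensible, unvalidated first try.
3. Filter one matched aliquot of supernatant for comparison.
4. Plate 100 µL of every fraction with leftover lysin neutralized, and incubate at 37°C at least overnight. Accept only blank plates, which means below roughly 10 CFU/mL. If anything grows, treat harder or use fewer bacteria.
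5. Resuspend the samples and add 20 µL to about 50,000 monocytes in 180 µL, at several dilutions in triplicate. Incubate for 20 hours with antibiotics that cover your strain.
6. Run buffer, lysin alone, your spent broth filtrate and known agonists alongside. Sonicated bacteria with and without lysin can expose masking if they also plate clean. Check viability, because dying monocytes signal poorly.

Divide each reading by the vehicle reading. The share lost on the filter is (unfiltered fold − filtered fold) / (unfiltered fold − 1), provided you are in the linear range and the unfiltered signal is well above baseline. Compare lysate with supernatant likewise, and trust the less processed sample wherever activity drops.

The evidence here is narrow and the clumping explanation is unproven, so let your own pairs decide. If they match, filtering is fine. If survivors force you to filter, say that you may be underestimating activity.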